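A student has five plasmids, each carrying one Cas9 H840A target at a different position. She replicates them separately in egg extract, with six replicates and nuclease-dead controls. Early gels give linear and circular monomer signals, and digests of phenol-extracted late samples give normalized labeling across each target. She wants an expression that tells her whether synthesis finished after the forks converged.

Most people would compare late labeling with what unbroken daughters alone supply, and that is right here. Stacked Cas9 targets can suppress repair, but each of her molecules carries only one.

If a fraction f of plasmids suffers collapse, each parent yields, on average, f linear and 2 − f circular daughters. Their signals, L and C, therefore give f = 2L/(L + C). Without repair, labeling relative to control is (2 − f)/2, or 1 − f/2. After adjusting for replication efficiency, she can read a consistent excess as completion.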